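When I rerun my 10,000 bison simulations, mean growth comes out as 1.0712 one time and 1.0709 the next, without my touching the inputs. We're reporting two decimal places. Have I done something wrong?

No, that's ordinary Monte Carlo error. Each run draws different random numbers, so the mean shifts slightly. Both results round to 1.07, and 10,000 simulations is plenty for that precision.

Set a random seed at the top of the script, such as set.seed(123) in R, and record it so the result can be reproduced. To quantify the noise, divide the standard deviation of your 10,000 growth rates by 100. That gives the Monte Carlo standard error, and two runs will usually differ by less than three times that amount.

Report 1.07 with the 2.5th and 97.5th percentiles of the simulated growth rates, since the Monte Carlo error describes only the precision of the calculation.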